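# Scoring G1 size control in yeast strains that grow at different rates

## At equal birth size, slower daughters bud smaller on the same schedule

Budding yeast daughters born at the same size spend nearly the same average time in G1, measured from birth to budding, across media giving doubling times of 86–124 minutes. Slower cells add less volume in that time and bud smaller. Many small deletion strains, including large ribosomal subunit mutants, show the same pattern.

This undermines scoring size control by budding size or volume gain, which assumes that slow cells wait until they have grown enough. Under exponential growth, log volume gain equals specific growth rate times G1 duration. A slow mutant with normal timing therefore looks as though it has lost a G1/S inhibitor, and slow growth can cancel the extra gain from a real delay. Volume scores avoid this confound when growth rates match.

The likely reason for the steady timing is that birth size largely sets G1 duration. Alternatively, poor nutrients or reduced ribosome production may actively lower the size needed to commit to division, so normal timing does not exclude altered regulation.

## Compare G1 minutes at matched birth size

Small newborns wait longer, and slow cultures produce smaller newborns, so their overall average G1 is longer. Compare mutant and wild-type durations within birth-size bins. One workable scheme takes the birth-size intervals containing 80% of each strain's daughters, divides their overlap into ten equal-width bins, and averages the mutant-minus-wild-type differences in median duration. Following at least 100 daughters per strain works for screening, with at least 300 to confirm hits.

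Duration is only a partial fix, so read size-matched volume gain alongside it. Shorter G1 with reduced gain suggests loss of a G1/S inhibitor, whereas shorter G1 with normal gain is probably a false hit. Reduced gain alone is what slow growth predicts. Longer G1 suggests loss of an activator, but is ambiguous in very slow strains that also gain less volume.

## Where the timing rule holds

The rule holds for wild-type haploid and diploid daughters at 30°C, on carbon sources giving the doubling times above. It isn't established for slower growth, mothers, other species or every genetic cause of slowing. For slower growth or other culture conditions, compare size-matched wild-type G1 durations in your usual medium and one matching your slowest strain's growth rate. If duration shifts, treat minutes as confounded too.

By default, score budding yeast daughters on G1 minutes at matched birth size, and do not call a size-control mutant from small size or reduced volume gain alone.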